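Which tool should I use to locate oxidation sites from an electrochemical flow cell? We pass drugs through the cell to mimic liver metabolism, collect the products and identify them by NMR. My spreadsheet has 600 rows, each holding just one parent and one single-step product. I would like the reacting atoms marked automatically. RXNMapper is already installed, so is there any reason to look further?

Yes. Align each pair by maximum common substructure (MCS), then mark atoms whose bonding changes. Your rows omit the oxygen source, so RXNMapper may map an existing oxygen onto a new hydroxyl and invent extra sites. On unbalanced pairs, budget for nearly twenty percentage points fewer exact labels with it. LocalMapper is about as good as MCS, so learned mappers differ. That guidance rests on one metabolism database, and the cause is only probable. Hand-label some rows, count exact, partial and neighbour-only matches separately, and inspect the partial ones for borrowed atoms.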